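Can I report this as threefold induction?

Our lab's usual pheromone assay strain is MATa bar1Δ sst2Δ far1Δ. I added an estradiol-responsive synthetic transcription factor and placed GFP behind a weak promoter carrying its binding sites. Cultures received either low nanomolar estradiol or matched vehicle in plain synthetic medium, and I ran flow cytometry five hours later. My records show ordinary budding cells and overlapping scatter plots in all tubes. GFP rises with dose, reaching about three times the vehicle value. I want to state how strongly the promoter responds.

Best answer: Yes, the ordinary fold change is appropriate here.

A rise of that size would be ambiguous if you had activated the mating pathway. Pheromone makes sensitized yeast shmoo, even without FAR1, and can leave them with three to four times as much reporter per cell from constitutive promoters too. Because that effect depends on dose and Ste12, it passes for induction until you normalize to side scatter and compare constitutive controls.

Your inducer, however, is estradiol acting through a synthetic factor. Nothing in these tubes stimulates the mating pathway, and the unchanged shape and scatter agree with that. The three deletions are present on both sides of your comparison and give you no reason to apply a correction.

Use the same gates throughout, take each sample's median fluorescence, and subtract the autofluorescence of matching cells without GFP. Divide the estradiol value by the vehicle value within each biological replicate. Plot those ratios against concentration with their uncertainty, and report about threefold induction of the reporter at five hours.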